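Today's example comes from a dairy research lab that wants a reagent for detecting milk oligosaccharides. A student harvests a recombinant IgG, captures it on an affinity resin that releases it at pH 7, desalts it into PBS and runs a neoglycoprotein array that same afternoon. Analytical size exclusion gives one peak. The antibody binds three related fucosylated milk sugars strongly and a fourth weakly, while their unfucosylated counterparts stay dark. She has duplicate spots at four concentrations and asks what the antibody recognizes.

She should take these data at face value and carry out a standard specificity analysis. Let me explain why she can, and then how to do it.

There are times when a tidy array pattern misleads you. If IgG has been frozen in plain buffer, or has sat in acid during elution, it can acquire binding that it never had before, and a single chromatographic peak will not rule that out. For antibody going into a freezer, you would first add 0.2 M trehalose or 1% bovine serum albumin, and later inspect the spots that attract damaged protein. Now look at her sample's history. It came off the resin at pH 7 and reached the slide on the day of harvest. There was no freezing and no acid, so that explanation does not apply, and repeating the run with a stabilizer would gain her nothing.

First, she looks over the image for smears and misprinted spots, subtracts the local background and averages her duplicates. Second, she checks the routine blanks, meaning the carrier protein alone and the secondary antibody alone, to establish that the signal needs both the sugar and her IgG.

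Third, she plots intensity against concentration for each positive glycan. She ranks them below saturation, because at the top of the curve a moderate ligand can look as good as a strong one.

Fourth, she lines up the structures. The positives carry fucose and their matched negatives lack it, so fucose is very likely part of the epitope. Whatever distinguishes the weak ligand from the three strong ones suggests which neighboring features matter.

Finally, she tests that assignment in another format, perhaps by inhibiting an ELISA with the free sugars, as she would for any new reagent. Her working conclusion is that the antibody recognizes a fucose-containing motif shared by these milk oligosaccharides, and she can proceed with developing her assay.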